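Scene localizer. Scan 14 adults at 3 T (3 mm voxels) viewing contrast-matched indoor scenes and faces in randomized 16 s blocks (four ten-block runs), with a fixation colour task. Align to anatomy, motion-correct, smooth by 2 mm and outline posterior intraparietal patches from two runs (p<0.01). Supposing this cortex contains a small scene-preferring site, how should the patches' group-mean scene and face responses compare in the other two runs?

Let's follow a neuron in this site through a run. A scene block starts, its firing rises, and local blood oxygenation follows over roughly five seconds. It adapts somewhat, but 16 seconds is ample for a response to build. Faces then drive it less. The colour task holds gaze and attention fairly steady, and randomized order spreads carryover across conditions. By the later runs it may respond a little less through familiarity, but erasing its preference would take near-total adaptation, which is unlikely in four short runs.

Now, could we have outlined noise? With light smoothing and p<0.01, some voxels will pass by chance. But we measure them in two different runs, where chance differences average to zero, so they dilute the effect without reversing it. A scanner artifact would have to track randomized scene blocks across runs and 14 people, which is implausible. Light smoothing actually helps keep a small site distinct, and motion correction keeps us on about the same tissue.

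So, given that the site exists, we expect the patches' group-mean response to be higher for scenes than for faces in the held-out runs. The difference will probably be somewhat smaller than in the defining runs, where selection inflated it.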